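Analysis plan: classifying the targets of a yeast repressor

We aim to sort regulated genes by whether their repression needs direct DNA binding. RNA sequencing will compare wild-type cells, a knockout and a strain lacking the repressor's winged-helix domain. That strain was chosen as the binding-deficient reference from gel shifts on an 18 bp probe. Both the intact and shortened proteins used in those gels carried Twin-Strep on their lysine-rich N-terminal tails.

The tag adjoins a basic tail, which may be the shortened protein's remaining grip on DNA. Obstructing it could disable that protein while sparing the intact one, and our genes would then be misclassified.

Before sequencing, we will therefore measure KD(shortened)/KD(intact), with and without tags, at 20, 40 and 60 bp. Several lengths are needed because short probes can conceal a domain's contribution. Untagged values will take precedence. The strain will serve as our binding-deficient reference only if its protein fails to bind under every condition.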